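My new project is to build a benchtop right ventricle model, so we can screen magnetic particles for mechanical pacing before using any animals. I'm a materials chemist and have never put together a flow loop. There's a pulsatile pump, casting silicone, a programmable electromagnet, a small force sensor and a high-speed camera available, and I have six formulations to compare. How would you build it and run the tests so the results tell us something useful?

I'd build a simple, transparent chamber and rank the formulations on impact per pulse, then retention under flow. Keep the field fully off for most of each cycle. A holding current or short off-time retains particles but can nearly abolish pacing, probably because they must loosen to strike again.

Assuming you're modelling a rat, cast a 0.3 mL cavity with a 1 mm wall around a wax core. Connect the reservoir, pump, ventricle and a trapped-air compliance chamber in a loop, with one-way valves and an outlet clamp. Aim for 50 mL/min at 5 to 6 Hz and 25 mmHg peak pressure, using 40% glycerol in saline to approximate blood.

- Couple the sensor to a thin wall patch through a plastic rod, keeping it clear of the field.
- Fix the magnet at a realistic chest-to-heart distance using a jig, since small shifts can swamp formulation differences.
- Inject equal masses upstream, say 15 mg, collect with a steady field, then apply square pulses, 40 ms on and 160 ms off. Check that the current reaches zero.
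- Record peak force and rise time for five minutes (impacts may fade within seconds), film the release and washout, and weigh what remains.
- Run five fresh loads per formulation in random order, with particle-free blanks to subtract and carbonyl iron as a daily reference.

Measure force with the pump off first, as pressure pulses may bury the signal. Silicone can't demonstrate excitation, so take forward to isolated hearts the two that best sustain sharp impacts and redisperse when the field stops.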